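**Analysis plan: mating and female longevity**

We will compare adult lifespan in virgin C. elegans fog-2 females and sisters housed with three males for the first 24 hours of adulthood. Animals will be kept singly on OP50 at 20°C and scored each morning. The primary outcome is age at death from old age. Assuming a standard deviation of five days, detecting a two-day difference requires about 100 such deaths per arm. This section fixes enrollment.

We will divide the required deaths by 0.40, enrolling 250 virgins and 250 successfully mated females, because only 40–45% may die of old age. A routine 10% margin would fall far short. Vulval rupture can remove over half of virgins, whereas wall desiccation removes roughly 1%. One day of mating nearly eliminates rupture but costs about half through internal hatching. Since findings differ between laboratories, we will first follow a pilot to the last death, record each loss by cause, and adjust enrollment.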